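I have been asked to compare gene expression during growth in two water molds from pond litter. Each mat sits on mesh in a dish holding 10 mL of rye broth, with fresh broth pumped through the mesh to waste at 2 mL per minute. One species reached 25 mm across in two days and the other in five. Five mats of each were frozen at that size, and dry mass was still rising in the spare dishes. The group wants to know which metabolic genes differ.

The pump replaces a dish's worth of broth every five minutes, and that settles my main question about harvest timing.

In a closed dish, I would distrust rising dry mass. A mat in shallow, still broth can remove half the free amino acids by the time it covers a fifth of the surface, and it can keep gaining weight after they run out. Species respond differently to that shortage, so I would have to measure spent broth and harvest while about half or more remained.

That problem requires a supply that the culture can draw down. These small mats each receive nearly three liters of fresh broth a day, delivered through the mesh, and none of it is recirculated. The slow species on day five is being offered the same food as the fast one on day two.

Matching by size during active growth is therefore reasonable. I will extract all ten mats in mixed batches, sequence them, and compare one-to-one orthologs as usual, treating each dish as a replicate.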